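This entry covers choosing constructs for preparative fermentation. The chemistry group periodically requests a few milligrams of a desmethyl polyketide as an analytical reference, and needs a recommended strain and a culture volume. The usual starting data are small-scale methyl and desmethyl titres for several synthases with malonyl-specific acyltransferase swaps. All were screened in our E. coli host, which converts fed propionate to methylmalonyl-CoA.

1. Postpone ranking and volume estimates. Malonyl-CoA is scarce in this host, so the screen can make useful constructs look like methyl producers.
2. Install Rhizobium trifolii matC and matB, because malonate needs importing and activating. With malonate feeding, they can shift product ratios over a hundredfold.
3. Rescreen in rich defined medium. At OD600 0.6, cool to 18 °C and add 0.1 mM IPTG, 20 mM neutralized sodium malonate and 20 mM propionate, which the other modules require. Harvest after six days.
4. Include controls lacking matBC, malonate or both, to establish why desmethyl titre rises. If ratios barely change, check malonyl-CoA by LC-MS before rejecting constructs.
5. Titrate malonate at fixed propionate, because high doses slow growth.
6. Leave bioH and biotin alone, because propionyl-CoA carboxylase needs biotin.
7. Choose the strain by its supplemented titre and ratio, then divide the requested mass by desmethyl titre and fractional recovery to obtain the volume. Measure each candidate, since evidence across domains is limited and a good ratio may still mean only about 1 mg/L.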